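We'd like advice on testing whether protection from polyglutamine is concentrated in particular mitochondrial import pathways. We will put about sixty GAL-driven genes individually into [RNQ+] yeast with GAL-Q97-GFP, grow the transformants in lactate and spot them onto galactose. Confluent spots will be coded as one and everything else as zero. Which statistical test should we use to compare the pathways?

Fisher's exact test will do, but first change how you obtain the ones and zeros. On your schedule, real suppressors such as Sam50 and Tim9 give scattered colonies instead of confluent spots. You would code them as zero, and no statistical test could recover them.

1. Make the entire panel freshly from one [RNQ+] stock, adding Hsp104 and empty vector.
2. After growth in selective lactate, shift all cultures to 2% galactose for a single night. This turns rescue into uniform growth and leaves inactive candidates failing.
3. Adjust to equal density and plate tenfold dilutions on galactose and glucose.
4. Assign a one to genes that outgrow the equally preinduced vector, provided that rescue repeats on retransformation and Q97 is still made.
5. If you keep a set plated straight from lactate, compare its colony counts with its own vector control. Those colonies are specific to certain genes, so an excess deserves follow-up.

Then, for each pathway, tabulate confirmed hits and non-hits inside and outside it, using only your tested genes as the background. Run Fisher's test on those tables and correct for the number of pathways.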